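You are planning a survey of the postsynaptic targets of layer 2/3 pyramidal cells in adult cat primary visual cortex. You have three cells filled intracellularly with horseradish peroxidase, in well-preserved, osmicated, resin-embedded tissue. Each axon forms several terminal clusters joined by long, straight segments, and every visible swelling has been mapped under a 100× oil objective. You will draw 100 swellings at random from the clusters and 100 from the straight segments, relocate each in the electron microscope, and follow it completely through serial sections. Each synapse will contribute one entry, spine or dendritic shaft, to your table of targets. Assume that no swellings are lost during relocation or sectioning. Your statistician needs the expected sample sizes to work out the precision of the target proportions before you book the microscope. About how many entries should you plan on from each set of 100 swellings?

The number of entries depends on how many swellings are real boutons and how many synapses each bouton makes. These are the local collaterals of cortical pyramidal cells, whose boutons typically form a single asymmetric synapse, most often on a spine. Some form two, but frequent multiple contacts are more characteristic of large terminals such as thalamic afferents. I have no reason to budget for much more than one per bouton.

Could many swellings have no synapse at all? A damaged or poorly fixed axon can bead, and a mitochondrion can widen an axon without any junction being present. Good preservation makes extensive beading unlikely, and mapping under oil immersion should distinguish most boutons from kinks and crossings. It will not distinguish a bouton from a mitochondrial bulge, since both appear as dark beads in a filled axon. Nothing in my design tells me how common those bulges are, so here I depend on what has been observed experimentally in such axons. The answer differs along the axon. Within terminal clusters, almost every swelling is synaptic. On the long, straight segments between them, close to half lack a synapse, typically containing mitochondria but no vesicles.

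I will therefore give the statistician two sample sizes, about 100 entries for the clusters and about 55 for the straight segments. The second is thinly supported and may shift with the size of swelling I counted, so the calculation should also be run at 40 and 70. For independent entries, the widest 95% margins would be about ten percentage points with 100 and thirteen with 55.

Once sectioning begins, I will log every swelling that lacks a synapse, so that the first few dozen series can correct the forecast for my own three cells.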